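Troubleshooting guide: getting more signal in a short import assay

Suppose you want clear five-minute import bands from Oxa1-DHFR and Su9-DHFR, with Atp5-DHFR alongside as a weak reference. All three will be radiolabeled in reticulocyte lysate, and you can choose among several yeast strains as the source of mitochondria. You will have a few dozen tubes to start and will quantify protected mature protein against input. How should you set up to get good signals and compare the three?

First, remove any ammonium sulfate precipitation and 8 M urea step from your protocol. This standard remedy for faint bands lowers import of the Oxa1 and Su9 fusions. It also raises Atp5 import, so your weak reference ends up looking as good as Oxa1. The reason for the loss is unresolved, and neither precipitation nor urea alone should be presumed harmless.

1. Choose a strain with Tom70 and Tom71. Oxa1-DHFR imports less well without these receptors, whereas Atp5-DHFR is unimpaired. The effect is not established for Su9.
2. For each reaction, warm 50 µg of mitochondria at 30°C for ten minutes in import buffer containing 2 mM ATP and 2 mM NADH.
3. Add untreated lysate last, at 1% of the volume, staggering the starts. Oxa1-DHFR held at 100-fold dilution at 30°C without mitochondria aggregates within ten minutes and imports much less well.
4. If the number of tubes forces you to predilute Oxa1-DHFR, include 30 mg/ml bovine serum albumin, which limits aggregation and preserves import. Purified TOMM34 at 3 mg/ml also helps, but albumin at 3 mg/ml gives no clear benefit. Neither is an established rescue after urea treatment.
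5. After five minutes, dilute tenfold into ice-cold 0.6 M sorbitol, 20 mM HEPES-KOH, pH 7.4.
6. Incubate with 100 µg/ml proteinase K on ice for 30 minutes, then add 2 mM PMSF.
7. Analyze the samples beside input lanes and controls without membrane potential, to verify that the protected bands represent import.

For a separate experiment that needs only yield, compare equal amounts of untreated and denatured precursor from one preparation at the intended time and temperature, and denature only if protected mature protein increases. In this comparison, leave all three untreated, including the faint Atp5 reference.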